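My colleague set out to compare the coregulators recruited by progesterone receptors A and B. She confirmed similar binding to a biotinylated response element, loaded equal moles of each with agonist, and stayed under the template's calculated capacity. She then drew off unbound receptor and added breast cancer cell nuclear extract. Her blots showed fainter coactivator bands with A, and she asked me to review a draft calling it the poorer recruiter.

The conclusion may be true, but one matched input cannot establish it. Coactivator recovery can rise and then drop as receptor is added, and isoforms with similar DNA binding can peak several-fold apart. Her A sample could be past its peak. Neither spare DNA capacity nor drawing off free receptor excludes that. Such a drop is not established for progesterone receptor, so she needs to look for it.

I would have her repeat the complete pulldown, with conditions unchanged, using no receptor and twofold steps from roughly 0.06 to 4 µg of each isoform. She should follow an established coactivator of both, preferably outside her candidate set, and take the lowest input that recovers nearly the maximum above background for each. A best signal at either end calls for a wider series, and a second coactivator should confirm the choice.

She can then compare those inputs on one gel in three independent pulldowns, reporting absolute recovery and background-subtracted signal per retained receptor. Any difference needs checking at neighboring inputs and in cells.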